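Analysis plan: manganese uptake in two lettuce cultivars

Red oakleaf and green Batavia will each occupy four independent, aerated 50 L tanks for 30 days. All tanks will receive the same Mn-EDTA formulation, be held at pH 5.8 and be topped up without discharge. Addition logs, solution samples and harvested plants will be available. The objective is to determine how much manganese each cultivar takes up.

The primary outcome will be the manganese contained in the plants from each tank. Young leaves, mature leaves and roots will be dried, weighed and assayed separately. We will sum mass times concentration across these fractions, subtract the content of matched seedlings at transplanting, and compare cultivars with tanks as replicates.

Removal from solution will not serve as the outcome, because it can equal manganese uptake or exceed it twofold or more under these conditions. An apparent cultivar difference could therefore reflect losses outside the plants.

Inputs will be totaled from assays of the starting solution, top-ups and pH adjusters. For manganese, potassium, magnesium and phosphorus, we will calculate:

Recovery = (uptake + final concentration × final volume) / total input

If only manganese falls below 90%, its deficit will be reported as unaccounted for, without attribution to roots or to any unconfirmed mechanism. If all elements deviate together, we will review volumes and drying.

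Should a tank's tissue samples be lost, its depletion will be listed separately as an unadjusted upper bound.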